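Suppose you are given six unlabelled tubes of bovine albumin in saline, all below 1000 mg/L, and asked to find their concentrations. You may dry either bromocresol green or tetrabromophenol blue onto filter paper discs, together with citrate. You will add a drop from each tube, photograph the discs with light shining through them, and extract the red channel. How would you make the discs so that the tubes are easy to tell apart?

Set the buffer one pH unit above the conventional recipe. That means pH 5 for bromocresol green and pH 4 for tetrabromophenol blue. Most of you would look up the familiar values, 4 and 3 respectively, and you would get a calibration. But one unit higher, it is two to three times steeper. Two tubes that would have differed by ten red levels now differ by twenty or thirty.

Now choose the amounts. For bromocresol green, use 2.5 mM dye in 10 mM citrate. For tetrabromophenol blue, deposit 250 mM citrate and 5–10 mM dye separately, and expect a slightly poorer linear fit than at pH 3. Dry the discs before use.

You may think that if pH matters so much, more buffer must be better. In saline, excess buffer flattens or bends the response. Bromocresol green gives up roughly a third of its slope by 50 mM citrate, and at 100 mM you no longer have a straight line. If you ever change the strength substantially, revisit the pH as well.

Then calibrate. Prepare five saline standards spanning 0 to 1000 mg/L, and put equal drops of each standard and unknown on three discs apiece. Photograph them together. Fit R = a + bC, where R is mean red intensity and C is concentration, and read each unknown as (R − a)/b.

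What if your tubes held a buffered liquid? Then you would tune the discs in that liquid. Artificial urine reads falsely high on the tetrabromophenol blue recipe I just gave you. Returning to pH 3, or using 500 mM citrate at pH 4, restores a slope like that in saline, although you would still need spiked samples to check accuracy.

Your six tubes contain only albumin and saline. Take the bromocresol green, make it up in 10 mM citrate, and set it to pH 5.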